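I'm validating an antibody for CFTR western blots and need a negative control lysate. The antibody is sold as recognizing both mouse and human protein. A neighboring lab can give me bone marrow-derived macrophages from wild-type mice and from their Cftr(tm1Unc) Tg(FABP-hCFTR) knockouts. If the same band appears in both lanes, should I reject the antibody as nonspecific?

The FABP-hCFTR in that strain name matters. This supposedly gut-specific human transgene is expressed in those macrophages, and they contain CFTR protein, so your shared band could be real. They cannot represent CFTR absence in blots or functional assays.

Check both cultures by RT-PCR, using DNase-treated RNA and primers covering both species, then sequence. Human product confirms expression provided omitting reverse transcriptase gives nothing.

For your negative lane, try macrophages from transgene-free Cftr-null mice. Early intestinal obstruction makes these donors scarce, so begin by requesting only a few.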